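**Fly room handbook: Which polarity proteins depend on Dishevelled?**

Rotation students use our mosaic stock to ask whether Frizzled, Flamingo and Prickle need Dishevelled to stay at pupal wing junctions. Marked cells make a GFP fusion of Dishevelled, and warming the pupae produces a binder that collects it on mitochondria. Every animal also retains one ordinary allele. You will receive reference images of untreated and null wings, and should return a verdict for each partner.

1. Cross the fusion into a null background as well. Capturing it can break up complexes even alongside ordinary protein, so that allele guarantees no rescue. This is established only for wing Dishevelled with one endogenous copy, so also vary dosage.
2. Induce at 38°C for 90 to 120 minutes, because longer is lethal. Run uninduced, heat-only and binder-only animals to expose artifacts.
3. Have fixative ready, and sample immediately and every hour afterward. Prickle release can vanish within an hour, and your null images may never show it. Score polarity too, since returning protein may be unpolarized.
4. Read cytoplasmic intensity in equal, membrane-free circles, moving outward from each clone in both directions. Average per wing and normalize to the baseline region, because distal neighbors can respond without carrying the fusion.
5. Bleach each tagged partner, since location can conceal instability. Its stable amount is prebleach intensity × (1 − normalized recovery plateau).
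6. Repeat using protease cleavage, and check partner totals, E-cadherin and the cytoskeleton. This guards against tool artifacts, degradation and general damage.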